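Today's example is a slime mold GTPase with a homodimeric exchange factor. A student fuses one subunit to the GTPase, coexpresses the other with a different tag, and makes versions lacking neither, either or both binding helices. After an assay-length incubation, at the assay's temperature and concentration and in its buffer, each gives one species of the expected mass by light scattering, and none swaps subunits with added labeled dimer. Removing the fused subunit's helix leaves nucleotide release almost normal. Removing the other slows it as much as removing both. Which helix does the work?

Before answering, ask when a normal rate could fool us. Contacts with the GTPase can help hold such an assembly together. Remove one, even far from the dimer interface, and the unfused subunit may leave after purification. It then pairs with another of its kind, and that wild-type dimer may supply the very activity you tried to remove.

But look at what she already knows. Every version keeps the right mass under reaction conditions, and the subunits stay put. There is no released dimer to account for the rate, so she can read her kinetics in the ordinary way.

Let's follow the job from the beginning. You make the four constructs, along with two kinds of control, the GTPase alone and unfused mixtures. You purify through both tags and run a gel across the second elution, keeping early fractions with equal amounts of the two chains, because doubly tagged homodimers come off later. You gel-filter in the cold and use the protein promptly. Then you check each construct by size exclusion with multiangle light scattering under assay conditions, looking for free dimer or material near twice the expected mass. Her proteins have passed that test, mutants included, and she needn't repeat it.

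Next, you compare nucleotide binding, release and turnover with the controls. For her question about release, fit each trace to obtain a rate. Subtract the double-deletion rate from the single-deletion rate, and divide by the difference between wild type and the double deletion. That gives you the fraction of helix-dependent release that remains.

Finally, make the assignment from the intact constructs, which here means all four. Without the fused subunit's helix, the fraction is near one. Without the other helix, it is near zero. So the unfused subunit's helix drives release, and the fused subunit's helix is dispensable for that reaction. The obvious answer is right.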